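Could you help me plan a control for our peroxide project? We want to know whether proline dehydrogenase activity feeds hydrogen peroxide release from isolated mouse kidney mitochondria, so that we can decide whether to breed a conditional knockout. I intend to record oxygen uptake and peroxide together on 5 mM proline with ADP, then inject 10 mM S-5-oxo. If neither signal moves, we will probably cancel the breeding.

Your decision hangs on S-5-oxo in mouse kidney, where that dose leaves respiration on 5 mM proline detectably no different, although it depends on proline dehydrogenase. The compound works in liver, but here you could cancel for the wrong reason.

Switch to tetrahydro-2-furoic acid, which inhibits in both organs. Step it up to 10 mM against vehicle, confirming that proline respiration falls and succinate-only respiration is spared. If either oxygen or peroxide stays unchanged, verify near-complete enzyme inhibition under your conditions before interpreting that. Keep the knockout plan open until those checks are done.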